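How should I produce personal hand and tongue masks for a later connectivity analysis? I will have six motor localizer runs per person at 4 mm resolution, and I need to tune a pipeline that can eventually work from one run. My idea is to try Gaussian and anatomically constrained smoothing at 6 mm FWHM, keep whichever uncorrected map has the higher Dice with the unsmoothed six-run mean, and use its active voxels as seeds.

Smoothing shifts z-values, so it changes which voxels cross your threshold and enter a seed. With 4 mm motor data scored as you propose, constrained smoothing beats a Gaussian at 6–12 mm, but unsmoothed maps beat both on Dice. Your contest could therefore hand you second-best masks.

Put no smoothing among the candidates, alongside both smoothers at 3, 6, 9 and 12 mm. Compare each run with the mean of the remaining five, because including it shares noise and could tilt the ranking toward less smoothing. Judge by Dice, since correlation can rise while overlap falls.

The constrained smoother also averages fewer voxels at a given FWHM, and it is an open question how much of its edge that explains. Apply both to white noise on each person's grid. If the constrained output has more gray matter variance, shrink the Gaussian until they approximately match, then repeat the held-out scoring.

Make your seeds with constrained smoothing if it beats both the matched Gaussian and no smoothing. Otherwise, use whichever of those two has the better Dice.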